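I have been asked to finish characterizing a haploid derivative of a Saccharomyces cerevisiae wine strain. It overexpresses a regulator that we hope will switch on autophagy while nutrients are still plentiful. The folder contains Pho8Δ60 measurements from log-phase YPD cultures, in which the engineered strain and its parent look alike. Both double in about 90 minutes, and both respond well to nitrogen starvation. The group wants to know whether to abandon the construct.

Before I answer, what would success have looked like? Activated Pho8Δ60 accumulates, but growth keeps diluting it, so signal above background settles at flux × doubling time / ln 2. These cells hold only about 2.2 hours of flux. Autophagy at one-fifth of the starvation rate would give roughly a tenth of a four-hour starvation increase, which I could easily lose in background. Equal growth rates do not help, since the difference itself shrinks. Nor does the starvation control, since those cells barely divide.

So I need to stop division. Rapamycin would induce autophagy itself, whereas hydroxyurea should leave TORC1 active.

I will keep three cultures per strain in log phase overnight at 30 °C, including a set in synthetic medium, where the approach is best supported. After diluting to OD600 0.3 and taking starting samples, I will split each three ways. One portion gets one volume of fresh 2 M hydroxyurea in medium per nine volumes of culture, giving 200 mM. Another gets plain medium and stays in log phase by dilution. The last is starved of nitrogen for four hours.

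I will follow OD and collect 15–20 OD units from treated and untreated portions at four and eight hours. The deciding observation is whether protein-normalized activity climbs in the arrested engineered strain while the parent stays flat. If the parent climbs, drug stress confounds the test.

A positive needs a Sch9 Thr737 phosphorylation blot beside starved cells to confirm active TORC1. It should require Atg17 but not Atg19, although Atg11 dependence would not prove selectivity. Autophagic bodies in electron micrographs of untreated pep4Δ derivatives would show that the drug is unnecessary for induction.

Support comes from one hyperactive Atg13 allele, with dilution inferred, so these checks matter in wine yeast. Arrested cells also gain mass, which rules out quoting absolute flux. For now the result is inconclusive, and we keep the construct.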